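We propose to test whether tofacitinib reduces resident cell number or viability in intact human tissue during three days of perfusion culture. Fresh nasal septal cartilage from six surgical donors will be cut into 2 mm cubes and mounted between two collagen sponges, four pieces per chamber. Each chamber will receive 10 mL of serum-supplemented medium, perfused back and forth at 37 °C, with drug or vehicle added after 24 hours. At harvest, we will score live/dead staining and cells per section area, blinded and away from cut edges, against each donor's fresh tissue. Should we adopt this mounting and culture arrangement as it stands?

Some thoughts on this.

The first consideration is whether the tissue could exhaust or acidify its medium. Four 2 mm cubes total 32 cubic millimetres, which for septal cartilage means roughly a million cells or fewer. That is a modest load for 10 mL over three days. Flow will pass around the dense matrix, but no cell lies more than a millimetre from a surface, and chondrocytes normally live by diffusion at low oxygen. A small molecule like tofacitinib should also reach the centre well within the two days of exposure.

Next, cells might leave the tissue and colonise the collagen sponges, so that a drug effect on migration would look like a change in survival. This would matter for a soft tissue rich in mobile leukocytes. Chondrocytes, however, are enclosed in lacunae, and outgrowth generally takes longer than three days and begins at cut surfaces or residual perichondrium. Interior counts should be little affected.

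The tissue could also digest its supports or swell, changing cells per area without any cell loss. Unstimulated cartilage is unlikely to release much active collagenase in this time, serum contains protease inhibitors, and the intact collagen network restrains swelling. Cartilage is also much stiffer than the sponges, so mounting should not crush it. Cutting will kill a rim of cells, but the scoring excludes that rim. Dead chondrocytes can remain in their lacunae and still be counted, which the live/dead stain addresses, while fresh tissue and vehicle controls separate culture effects from drug effects.

None of these risks appears large enough to undermine the comparison. The arrangement can be adopted as it stands, with good confidence.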